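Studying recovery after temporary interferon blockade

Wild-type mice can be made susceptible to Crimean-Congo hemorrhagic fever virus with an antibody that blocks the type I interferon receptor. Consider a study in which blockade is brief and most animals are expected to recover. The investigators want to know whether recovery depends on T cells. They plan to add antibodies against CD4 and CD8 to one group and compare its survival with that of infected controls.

Each survival curve in such a study records the net result of infection and of the immune response that remains. Removing two cell populations therefore need not be worse than removing one. In mice genetically lacking the receptor, at least one usually survivable isolate kills most animals depleted of either CD4 or CD8 cells, but fewer of those depleted of both. A combined group read only for survival can thus hide the importance of each subset.

Outcomes vary with the laboratory and model. In wild-type mice given a rarely lethal, mouse-adapted form of the virus, no depletion clearly alters survival, and combined depletion hinders clearance most. Temporary blockade might resemble either case and must be tested directly.

First, establish isotype, anti-CD4, anti-CD8 and combined groups at the same time. Give all the same blockade, and match sex, cohort and total antibody dose. The single groups matter most, because no later analysis can reconstruct them.

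Second, deplete and verify. A reasonable starting regimen, taken from the knockout model, is 200 µg of depleting antibody intraperitoneally on days −2, +3, +10 and +17 relative to infection. Check selectivity in an affected organ, such as liver on day 8.

Third, record deaths, weigh daily and assay tissue virus around day 21. In knockouts, combined depletion prolongs weight loss and leaves more RNA in liver and spleen at three weeks, without a clear RNA difference on day 8. Late measurements represent survivors only, and showing infectivity requires a separate assay.

Finally, compare the groups. Where a single depletion lowers survival more than the combination, replicate the result and judge each subset against isotype. Otherwise, examine the single groups for dominance or compensation. Pursue a role in recovery if only weight or clearance changes.

These investigators should adopt all four groups and keep investigating T cells unless confidence intervals exclude worthwhile effects on survival, weight and clearance.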